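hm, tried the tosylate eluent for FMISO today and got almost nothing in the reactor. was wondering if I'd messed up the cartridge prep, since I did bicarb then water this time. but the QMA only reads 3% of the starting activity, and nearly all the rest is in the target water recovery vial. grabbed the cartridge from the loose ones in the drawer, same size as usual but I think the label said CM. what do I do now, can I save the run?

Yes, you can very likely save it. CM is a cation exchanger, so the fluoride passed straight through and is in your recovery vial. Bicarb then water is fine for a QMA, and the tosylate eluent hasn't had a real test yet.

Take a QMA from a labeled packet, condition it with 5 to 10 mL bicarbonate and 10 mL water, and reload the recovered water at 1 to 2 mL/min by a shielded transfer. Collect the flow-through in a clean vial and check for over 95% trapping. Empty and dry the reactor, then elute with fresh eluent. If precursor already went in, replace both it and the reactor vial.

Half an hour's delay costs only about 17%. For a patient batch, clear the reload with QA first.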